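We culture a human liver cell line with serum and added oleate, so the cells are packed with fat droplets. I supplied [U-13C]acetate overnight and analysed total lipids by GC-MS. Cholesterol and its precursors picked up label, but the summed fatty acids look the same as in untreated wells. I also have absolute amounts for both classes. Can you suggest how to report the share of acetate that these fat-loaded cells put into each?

Measure both classes with [14C]acetate before you assign shares. Your droplets hold a great deal of imported fatty acid, which can dilute new 13C until it is indistinguishable from natural background. A tenfold larger pool shows a tenth of the excess for equal incorporation, and being larger does not mean that it draws more acetate. Radiocarbon has almost no background to compete with.

First, confirm the need by dividing plausible tracer carbon incorporation by your measured pool carbon. Take incorporation from an independent source, such as a radioactive pilot. If the predicted excess is comparable to the scatter in unlabelled wells, your GC-MS assay cannot settle the question.

Next, label for 16 hours. A starting recipe is 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. It was designed for about 10^8 trypanosomes, so use a cell number suited to your vessel and match the acetate to your earlier experiment. Keep glucose, amino acids, serum and oleate constant.

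Extract the lipids and transesterify them at 80°C for an hour in methanol and sulfuric acid (40:1). Separate the methyl esters and sterols by thin-layer chromatography, then count each band. Divide its dpm by the medium's dpm per nmol of total acetate, and normalise to time and cell number. Each rate divided by their sum gives that class's share of the retained label. This excludes synthesis from other precursors and carbon released along the way.

Use parallel 13C wells to plot individual sterols and confirm uptake. Human cells make cholesterol, so it cannot serve as an unlabelled control. Report the fatty acid enrichment as below detection, and compare only an upper bound with your radioactive rate.

Dilution is an inference from limited trypanosome work, and oleate may really suppress synthesis in your cells. The counts will help distinguish these possibilities, as may a closer look at palmitate isotopologues.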